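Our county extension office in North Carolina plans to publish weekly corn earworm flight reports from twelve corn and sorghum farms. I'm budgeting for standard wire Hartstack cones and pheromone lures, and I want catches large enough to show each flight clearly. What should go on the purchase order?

Add white and yellow cheesecloth, enough for cones and collectors alike. These night fliers respond to trap shade, and white-clad cones outcatch bare ones in your setting. Catches can rise about 1.4, 1.8 or five times, for reasons still unsettled, so don't promise anyone fivefold.

Start with two blocks of white, yellow and bare cones, 20 m apart, rotating positions and lures over six nights. Don't presume existing spray thresholds fit clad traps. Buy cloth for the whole network only if its share of the nightly catch consistently exceeds bare wire's.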